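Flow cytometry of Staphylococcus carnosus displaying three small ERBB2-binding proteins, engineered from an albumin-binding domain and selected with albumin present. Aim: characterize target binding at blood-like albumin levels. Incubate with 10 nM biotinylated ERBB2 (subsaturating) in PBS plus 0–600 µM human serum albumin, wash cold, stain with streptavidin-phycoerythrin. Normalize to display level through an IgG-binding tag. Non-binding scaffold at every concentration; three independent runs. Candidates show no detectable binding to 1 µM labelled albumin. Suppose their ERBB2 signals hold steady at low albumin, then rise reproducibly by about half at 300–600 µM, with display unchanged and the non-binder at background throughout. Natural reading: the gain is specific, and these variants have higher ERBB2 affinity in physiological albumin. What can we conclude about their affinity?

Since these came from an albumin-binding domain, my first thought is leftover albumin binding. Seeing none at 1 µM doesn't exclude a weak interaction at 600 µM. But simple competition would lower the ERBB2 signal, and yours goes up, so that isn't the explanation. Display is unchanged, which rules out more protein on the surface, and the flat non-binder argues against ERBB2 or streptavidin just sticking to the cells.

So the extra signal needs a binder. Does it need a change in affinity, though? The non-binder can reveal added background, but it can't reveal something that multiplies real binding signal. One and a half times nothing is still nothing.

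What else changes between those tubes? At 600 µM, albumin is about 40 grams per litre, so we have quite a different solution. It could keep ERBB2 off the plastic, and below saturation, more available target means more signal. I'd expect that blocking to level off at much lower albumin, so it fits your dose response poorly. Crowding fits that range better. It could raise the effective activity of ERBB2, favouring binding to almost any partner, or encourage it to self-associate, so each captured unit carries more biotin. The albumin preparation might also keep more of the target or displayed protein competent to bind, which the IgG tag wouldn't report. And you only read what survives washing, so any change in retention counts too.

Can the size of the gain separate these? Well below saturation, signal is roughly the maximum signal times the available target concentration, divided by the dissociation constant. A one-third drop in that constant gives your result, but so does half again as much available target or fluorescence per occupied site. One ERBB2 concentration can't distinguish them.

I'd therefore report that ERBB2 binding is retained at physiological albumin, with about 50% more signal, and that a change in affinity is unestablished. Before claiming one, titrate ERBB2 to saturation at equilibrium with and without 600 µM albumin, to separate a shifted midpoint from a raised plateau. Run an unrelated ERBB2 binder alongside, because a matching shift there would point to a general effect of albumin on the target or assay.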